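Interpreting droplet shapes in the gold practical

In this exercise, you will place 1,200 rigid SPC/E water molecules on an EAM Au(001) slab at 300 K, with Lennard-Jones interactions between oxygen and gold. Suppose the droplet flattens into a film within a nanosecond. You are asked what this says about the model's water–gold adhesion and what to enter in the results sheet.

1. Note the charge model. ReaxFF using EEM with ACKS2 water parameters charges Au(001) and water oppositely, making its spreading suspect. SPC/E charges are fixed and EAM gold carries none, so nothing can transfer and no charge check is needed.
2. Confirm that the film persists and that the box allows room for a droplet, because crowding against periodic images can force a film.
3. Record the Lennard-Jones parameters, since they set the attraction to the surface.
4. Enter complete wetting and attribute it to strong adhesion in this model.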